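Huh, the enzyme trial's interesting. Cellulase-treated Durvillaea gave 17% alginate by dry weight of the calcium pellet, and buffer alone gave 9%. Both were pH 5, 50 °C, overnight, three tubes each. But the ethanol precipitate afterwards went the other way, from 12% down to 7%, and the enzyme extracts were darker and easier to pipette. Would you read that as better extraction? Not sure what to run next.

Not yet, because neither pellet is necessarily alginate. Mild extraction can leave most alginate in the wall, yet calcium still precipitates fucoidan and other material, so both weights could overstate it severalfold. The two fractions together also only rose from 21% to 24%, so most of the gain could be material moving between them. Check whether those three points exceed the scatter in your tube totals.

My first suspicion is that the calcium pellet now carries more besides alginate. Digesting the wall releases phenolics, protein and fine debris, which would explain the colour, and these can bring fucoidan down with them. The second possibility is a real gain in alginate, through better release or cleaner separation of a thinner extract. Third, crude cellulases often digest laminarin and other glucans into sugars that stay soluble in ethanol, which could lower that fraction independently. The easier pipetting also raises the possibility of shortened alginate, since more intact alginate should thicken the extract.

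I'd analyse the pellets you already have first. Hydrolyse portions and measure mannuronic and guluronic acids, fucose and glucose by anion-exchange chromatography, with commercial alginate to correct for losses. Measure ash too. Failing that, wash equal weights in 0.1 M HCl to remove calcium, dissolve them in dilute sodium carbonate, and measure uronic acid by the m-hydroxybiphenyl method against commercial alginate, with sample blanks for the colour. This also counts fucoidan's uronic acids, so it is only an estimate. Multiply alginate content by pellet yield to get the alginate recovered. Assay the ethanol fractions too, since alginate can escape calcium precipitation. More alginate across both supports better extraction, an unchanged total with more in the pellet means redistribution, and a heavier pellet with no extra alginate means contamination. In that last case, centrifuge harder before adding calcium and wash the pellets more thoroughly, though fucoidan may remain.

Then repeat the trial with heat-inactivated enzyme and an enzyme-only blank, to account for the preparation's own protein and additives. Alongside, incubate commercial alginate overnight with and without cellulase and compare flow times. If the enzyme thins it, shorten the treatment or change preparation.

Finally, extract the residues with 2% sodium carbonate at 60 °C for two hours, after a dilute acid wash. Durvillaea often contains 40% alginate or more, and much stays insoluble at pH 5, so cellulase may be most useful as a pretreatment.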